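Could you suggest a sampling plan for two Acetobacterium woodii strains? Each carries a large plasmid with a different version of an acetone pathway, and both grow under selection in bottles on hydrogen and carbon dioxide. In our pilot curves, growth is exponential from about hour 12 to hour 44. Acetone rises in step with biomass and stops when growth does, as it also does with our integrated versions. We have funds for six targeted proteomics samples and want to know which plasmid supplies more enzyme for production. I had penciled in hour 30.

Keep your mid-exponential harvest. An early sample misleads when cultures go on producing after growth slows, because enzyme levels can diverge by then, and plasmid expression can fade despite selection. Your acetone is made only during growth, whether the pathway is on a plasmid or integrated. Growing cells therefore contain the enzyme you care about.

1. Grow three cultures per strain with the same antibiotic dose, pH regime and gas supply.
2. Harvest at around hour 30, using optical density to confirm that each is in mid-exponential growth.
3. Chill 15–50 mL, taking more from thinner cultures, and spin at 4,000 × g for 10 minutes at 4 °C. Freeze the pellets at −80 °C and save the supernatants for acetone analysis.
4. Quantify each enzyme against peptide standards, in nanograms per microgram of soluble protein. Add up the values for each operon as well as the whole pathway, so that a weak operon stays visible.

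Let the remaining culture finish, then compare the enzyme ranking with final acetone titers. If they conflict, choose by titer.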